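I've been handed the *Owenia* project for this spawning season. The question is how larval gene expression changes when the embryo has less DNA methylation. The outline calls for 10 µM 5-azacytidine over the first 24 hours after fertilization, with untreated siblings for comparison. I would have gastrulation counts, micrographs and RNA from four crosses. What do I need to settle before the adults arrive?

I need evidence that methylation falls, and nothing in the outline supplies it. That exposure kills *Owenia* embryos or stops gastrulation without detectable demethylation. I'd be sequencing damage.

So I'll compare compounds and doses side by side, with matched solvent controls. Zebularine belongs in the comparison, though at 50 µM I should expect only a few percent loss and mostly patterned, underdeveloped larvae. So does GSK-3484862, which works in *Nematostella* but is unproven in annelids.

I'll record cleavage, gastrulation, survival and organ formation. Above all, I'll run shallow enzymatic methyl sequencing on replicate crosses, now and in the main experiment, with methylated and unmethylated spike-ins. Control minus treated gives absolute loss, and dividing by control gives relative loss.

Unchanged methylation sends me back to compound, dose or timing. A drop with defects means I need a second method. A drop in healthy larvae lets me proceed, with replication suited to its size. I'm holding the RNA libraries and giving the first spawnings to the pilot.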